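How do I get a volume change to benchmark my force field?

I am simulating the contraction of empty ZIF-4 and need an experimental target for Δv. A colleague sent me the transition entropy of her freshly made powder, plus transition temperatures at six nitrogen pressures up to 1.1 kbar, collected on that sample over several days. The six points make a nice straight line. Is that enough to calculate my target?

Most people would use Δv = ΔS × dT/dp directly, but your inputs probably describe different materials. Within hours, and far below published collapse limits, nitrogen in the pores can lastingly shift the transition tens of kelvin and inactivate much of the powder, partly by forming a dense polymorph.

Evidence is limited, so request a broad ambient rescan of her recovered sample and diffraction across its transition. Divide the new ΔS by the active mass fraction, 1 − w(dense) − w(untransformed), before multiplying. That estimates Δv for exposed material only. Your empty-framework target needs fresh powder in non-penetrating oil.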